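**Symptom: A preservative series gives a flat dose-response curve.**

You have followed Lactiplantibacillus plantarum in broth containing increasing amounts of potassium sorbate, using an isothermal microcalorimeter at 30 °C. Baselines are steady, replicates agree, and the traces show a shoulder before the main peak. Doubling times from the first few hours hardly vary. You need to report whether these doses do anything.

**Possible cause:** Early doubling times miss later metabolism and can conceal offsetting changes in maximal rate and nutrient affinity.

**Remedy:** Redraw power, P, against accumulated heat, H. Split the curves into phases at the shoulder without resetting H. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each segment, where H0 is the extrapolated heat at nutrient exhaustion. Check every segment against its sorbate-free counterpart. A smaller r0 means a reduced maximal rate, while a larger Hf means weaker apparent affinity. If both rise, compensation may explain your flat curve.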